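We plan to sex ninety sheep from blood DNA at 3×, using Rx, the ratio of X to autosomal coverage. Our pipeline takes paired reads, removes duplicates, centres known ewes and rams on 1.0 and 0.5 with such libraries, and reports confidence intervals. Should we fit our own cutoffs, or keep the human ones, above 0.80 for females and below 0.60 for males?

You would be moving a threshold between species, and a borrowed number misleads when the new subjects differ in the quantity it relies on. In the AMOEBA simulation model, for instance, a charge-distribution correction tuned on small alcohols weakens glucose's hydrogen bonds too much.

For sexing, the trouble requires clusters displaced from theory. That happens in sheep mapped to Oar_v4.0, possibly through incomplete assembly: ewes average about 0.74 and rams 0.42, so typical ewes go unassigned unless the cutoffs move to 0.65 and 0.50.

Your pipeline, however, puts known animals just where the human rule expects them, so fitting gains you nothing. Keep the conventional cutoffs. Call XX when the lower confidence bound exceeds 0.80, call XY when the upper bound is below 0.60, and leave the rest undetermined.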